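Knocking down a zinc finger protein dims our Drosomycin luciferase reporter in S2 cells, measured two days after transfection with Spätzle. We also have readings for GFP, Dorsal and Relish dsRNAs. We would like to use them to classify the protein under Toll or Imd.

Trace the signal forward. Spätzle acts through Toll and MyD88, and the promoter then needs both Dorsal and Relish, while Imd and Kenny are dispensable. Either pathway can therefore produce Relish-dependent light, so Relish can neither identify Imd signalling nor serve as a negative control.

The distinction must come from upstream. Silence MyD88 and Imd separately, using Imd dsRNA shown to block bacterial induction of Attacin A. Loss with MyD88 alone means your protein affects a Toll response. Reports on Relish are mixed, so check that requirement against your own GFP wells.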